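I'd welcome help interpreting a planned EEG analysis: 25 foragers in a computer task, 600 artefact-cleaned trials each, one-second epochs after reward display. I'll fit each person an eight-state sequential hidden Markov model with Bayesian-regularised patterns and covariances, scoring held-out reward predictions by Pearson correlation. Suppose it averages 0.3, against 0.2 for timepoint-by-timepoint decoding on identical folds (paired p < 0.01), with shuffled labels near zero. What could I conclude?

The step most able to inflate performance is assigning states to held-out trials. If their true rewards helped determine the state sequence, the answer would leak into the prediction. However, that should also produce positive correlations with shuffled labels. Provided shuffling reruns the whole pipeline, a null near zero argues against leakage large enough to explain the 0.1 advantage.

Cleaning and epoching come next. Cleaning can leave small ocular residues, filtering spreads signals in time, and the display itself evokes visual responses that may vary with reward. Both decoders receive the same cleaned trials, however, so these are unlikely to manufacture the difference. They mainly limit claims about precise onset or abstract value coding.

Finally, the states and priors do more than align trials. They pool neighbouring samples and stabilise covariance estimates, reducing noise relative to separate fits at each timepoint. This could plausibly supply much or all of the gain. It is a legitimate advantage of the method, although it would occur even if the underlying activity changed smoothly.

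The supported conclusion is that post-display EEG carries reward information and that this model predicts it better than the timepoint decoder, reliably across these 25 participants, assuming both are scored over time in the same way. The correlations correspond to roughly 9% and 4% of variance, a modest but real improvement. They do not establish eight discrete brain stages. Attributing the gain specifically to variable timing across trials would require comparison with an equally regularised model using eight fixed windows.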